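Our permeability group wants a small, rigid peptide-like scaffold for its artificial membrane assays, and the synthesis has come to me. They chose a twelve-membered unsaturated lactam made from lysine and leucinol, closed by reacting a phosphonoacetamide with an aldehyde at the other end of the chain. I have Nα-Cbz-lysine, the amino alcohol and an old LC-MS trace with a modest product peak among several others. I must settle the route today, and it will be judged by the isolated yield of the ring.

The lysine ε-nitrogen must receive a 2,4-dimethoxybenzyl (Dmb) group before I attach the phosphonoacetyl unit. I will warm Nα-Cbz-lysine overnight at 40 °C in methanol with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN, then collect the solid.

Leaving both amides secondary would probably cost me half or more of the material at closure. Alkylating the lysine–leucinol amide looks like the natural way to bend the chain, but it can shut cyclization down. That nitrogen is on the carbon next to the aldehyde, so its bulk probably blocks attack. The explanation is inferred and the evidence on placement is narrow, so I will close a small portion first.

After acylation with diethylphosphonoacetyl imidazolide, I will couple leucinol with PyAOP and DIPEA and oxidize with Dess–Martin periodinane. The crude aldehyde goes over two hours into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, ending near 5 mM, and stirs overnight. Once MS confirms monomer, four hours in 9:1 TFA/thioanisole at 50 °C will remove Dmb and Cbz.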